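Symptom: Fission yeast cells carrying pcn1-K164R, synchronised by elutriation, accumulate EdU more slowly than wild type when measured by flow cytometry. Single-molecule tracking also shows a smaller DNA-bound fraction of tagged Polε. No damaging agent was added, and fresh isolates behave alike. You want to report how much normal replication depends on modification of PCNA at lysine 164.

Likely cause: The substitution probably weakens PCNA itself. Removing the ubiquitin ligase Rad18 barely slows bulk replication, and removing Rad18 or the SUMO ligase Pli1 does not detectably reduce bound Polε, so credit neither symptom to lost modification.

Action: Laboratories disagree, so run rad18Δ, pli1Δ and rad18Δ K164R on your own instruments. Assign ubiquitylation only those defects that rad18Δ and K164R share and that are no worse in the double mutant. Look in rad18Δ for the subtler effects of losing it: lagging late regions, less loaded PCNA and extra single-stranded gaps.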